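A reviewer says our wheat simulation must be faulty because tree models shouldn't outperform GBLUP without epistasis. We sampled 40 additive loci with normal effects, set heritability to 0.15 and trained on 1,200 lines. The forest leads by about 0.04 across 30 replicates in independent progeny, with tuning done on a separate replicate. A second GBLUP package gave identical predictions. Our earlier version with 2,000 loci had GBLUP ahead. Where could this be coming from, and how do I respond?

The likeliest source is your sparse architecture, and the result needs no epistasis. GBLUP shrinks all markers equally, whereas a forest can concentrate on those tagging the largest loci. With 40 normal effects, the top ten typically carry about 70% of the genetic variance. Low heritability and a modest training set can favour the forest when loci are this few. The reversal at 2,000 loci fits this explanation, and the second package makes a solver error unlikely. Forests don't always win on sparse traits, and the crossover may depend on your lines' linkage disequilibrium and marker panel.

I'd add three things:

1. Fit BayesB or BayesCπ to the same replicates. If it matches or beats the forest, an additive model is enough to explain the gain. GBLUP using only the true loci provides a useful ceiling.
2. Check whether the causal loci are among the predictors, which favours methods that select variables. If so, also report results without them.
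3. Report the paired accuracy difference with its confidence interval, ideally at 40, 200 and 2,000 loci. Show each method's accuracy too, since the forest's should fall as loci are added while GBLUP's barely changes.

If the sparse models also trail the forest, check their convergence, confirm that all methods get identical markers, and regress true genetic values on causal dosages, which should fit exactly.

You could reply: "GBLUP is optimal when effects are normally distributed across all markers, which additivity alone does not ensure. Our trait has only 40 causal loci, favouring variable selection. Consistent with this, GBLUP leads with 2,000 loci." Then add the Bayesian comparison.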